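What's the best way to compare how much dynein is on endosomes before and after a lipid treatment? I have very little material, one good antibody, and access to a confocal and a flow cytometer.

I'd use quantitative immunofluorescence on the confocal, with the endosomes stuck to coverslips. It takes only a few microlitres per condition, and you can exclude clumps and debris by eye.

1. Split one prep into treated and vehicle samples, matching any lipid carrier, time and temperature. Include protease inhibitors and avoid detergent.
2. Mark the endosomes independently of dynein, ideally by feeding the cells fixable fluorescent dextran before isolation. Membrane dyes are riskier because the treatment may change their brightness.
3. Let 5 to 10 µl settle in a small poly-L-lysine-coated flow chamber for 15 to 20 minutes. Treating after attachment lets you wash away released dynein without losing material to spins.
4. Fix in 4% paraformaldehyde for 10 minutes, quench, and block with 3% BSA. Skip permeabilisation, since dynein faces outward.
5. Stain everything from one antibody mix, starting around 1:100 or at your established dilution, with a far-red secondary. Include a no-primary control for both conditions, because lipid can change nonspecific sticking.
6. Take short z-stacks with a 63x or 100x oil objective, using identical settings and no saturated pixels. Choose fields in the marker channel.
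7. Make masks from the marker and measure background-subtracted dynein intensity on a few hundred endosomes per condition. Report both intensity and the fraction positive. Sum over the whole endosome, since dynein that merely spreads out gives dimmer peaks.
8. Repeat with at least three independent preps and compare the paired medians, treating the prep as your replicate.

Flow cytometry is better if your endosomes contain beads of about 1 µm or larger, since you can gate singlets and measure thousands quickly. Bare endosomes are near the detection limit of many cytometers, and washing them in suspension costs material.

Before committing the whole sample, try three antibody dilutions on untreated endosomes. Also compare marker brightness and particle size between conditions, since fusion can masquerade as recruitment. If you see a change, a western of pooled, washed endosomes will help rule out altered epitope access.

Keep the comparison per endosome, and avoid normalising to Rab7 or flotillin. On isolated late phagosomes, cholesterol extraction can remove some of both while dynein stays bound, so the ratio rises with no dynein gained. This may not hold for your endosomes, so check any reference protein in equal amounts of treated and vehicle sample first.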